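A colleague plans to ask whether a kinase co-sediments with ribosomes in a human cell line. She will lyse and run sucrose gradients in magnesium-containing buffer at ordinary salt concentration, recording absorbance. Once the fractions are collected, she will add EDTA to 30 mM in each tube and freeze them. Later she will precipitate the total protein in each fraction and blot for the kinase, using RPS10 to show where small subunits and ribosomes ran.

The decisive step is the separation, and she performs it with magnesium present. Under those conditions RPS10 travels with ribosomes and is a suitable marker.

There would be a problem if the EDTA went in before the spin. In HeLa lysate treated that way, RPS10 is undetectable in the 40S peak and turns up among smaller complexes, and the subunits have to be located by rRNA. Here each protein is already in its collection tube when the chelator arrives. Even if RPS10 then comes off the subunit, it stays in that tube, and precipitating total protein recovers it whether bound or free. Its band still records where the particles sedimented.

She should process all fractions alike, load an equal share of each beside input, and align the blots with the absorbance trace. Kinase that follows RPS10 through the ribosomal peaks can be described as co-sedimenting, with the ordinary understanding that this does not prove direct contact. I approve the plan as written, including its choice of marker.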